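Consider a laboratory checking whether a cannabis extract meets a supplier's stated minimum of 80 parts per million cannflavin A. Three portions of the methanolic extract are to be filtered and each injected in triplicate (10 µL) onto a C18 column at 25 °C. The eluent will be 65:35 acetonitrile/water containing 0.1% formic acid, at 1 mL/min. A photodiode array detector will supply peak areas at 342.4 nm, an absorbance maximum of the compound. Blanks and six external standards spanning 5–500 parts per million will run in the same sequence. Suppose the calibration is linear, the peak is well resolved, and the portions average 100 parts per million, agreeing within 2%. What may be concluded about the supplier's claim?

The measured 100 parts per million would have to overstate the true concentration by more than 25% for the extract to fail. Agreement within 2% shows precision, so the remaining question is whether any step could cause a bias that large.

A wavelength error or mismixed eluent could alter peak areas, but standards and samples share the same detector and eluent, so the effect largely cancels. The flavone absorption band is also broad, and a few nanometres at its maximum would change the response by only a few percent, roughly. A small eluent error would mainly shift retention, and the peak is stated to be well resolved.

The filter touches the samples and perhaps not the standards. A hydrophobic phenol can adsorb to membranes, particularly nylon, but methanol suppresses this, and any loss would make the result an underestimate. Filter leachables are unlikely to both coelute and absorb appreciably at 342 nm. Evaporation during handling would raise the result, but a fifth of the methanol would have to disappear from every portion, which is implausible with prompt filtration and capped vials. The other contacts are benign: dilute formic acid keeps the phenols un-ionized, and neither methanol nor brief passage through C18 at 25 °C should create or destroy cannflavin A.

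The extract as tested therefore meets the supplier's claim. It contains about 100 parts per million cannflavin A, within the calibrated range and comfortably above the minimum of 80, with both figures expressed on the same concentration basis.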